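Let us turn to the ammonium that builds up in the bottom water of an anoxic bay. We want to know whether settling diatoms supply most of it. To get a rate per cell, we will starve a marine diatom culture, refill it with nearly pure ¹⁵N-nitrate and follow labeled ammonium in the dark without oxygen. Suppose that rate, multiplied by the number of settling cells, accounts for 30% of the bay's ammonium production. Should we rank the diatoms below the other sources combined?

We cannot rank them yet, because the bay receives ammonium of both isotopes and we have counted only one. In Skeletonema marinoi in Baltic seawater media, starvation and reloading can leave the nitrate store only about half labeled. A well-mixed store passes that proportion on to its products, so labeled ammonium understates production. For another diatom, we treat the labeling as unknown until we measure it.

Here is what we do. Straight after loading, we wash the cells with nitrate-free NaCl solution of matching salinity, spin down three samples and freeze the pellets at -20°C. A NOx analyzer gives us total stored nitrate, and the cadmium/sulfamic acid assay gives us stored ¹⁵N-nitrate. Labeled divided by total is the fraction f.

Now watch what this does to our conclusion. If f were 0.5, the apparent 30% contribution would become 60%, and the diatoms would outweigh all the other sources together. So we divide the labeled ammonium rate by the f from that loading, multiply by cell abundance, and rank the sources using that figure.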